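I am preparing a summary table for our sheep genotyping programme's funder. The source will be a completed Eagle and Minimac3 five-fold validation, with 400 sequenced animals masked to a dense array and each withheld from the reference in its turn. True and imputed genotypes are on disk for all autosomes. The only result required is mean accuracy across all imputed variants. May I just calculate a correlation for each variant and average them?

Take the mean over the full set of imputed variants, just as you propose. Pool the five folds so that each of the 400 animals appears once, and correlate true with imputed genotypes at every site absent from the array. Add the correlations and divide by their number. Sites with no variation in either set of genotypes have no defined correlation, so count them separately. Do not filter on Minimac3 R² first, since the answer would then describe only the better variants.

A single figure becomes misleading when someone relies on it for a particular locus, as in judging an association peak. Sheep imputation can be very poor over a few megabases while looking excellent overall, and that use calls for accuracy in 1-Mb windows. Your table asks only for the overall mean, and the poor stretches already contribute to it in proportion to their variants. The run is also complete, so nothing needs removing to make it finish.

Report the one average, along with the numbers of animals and variants behind it.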